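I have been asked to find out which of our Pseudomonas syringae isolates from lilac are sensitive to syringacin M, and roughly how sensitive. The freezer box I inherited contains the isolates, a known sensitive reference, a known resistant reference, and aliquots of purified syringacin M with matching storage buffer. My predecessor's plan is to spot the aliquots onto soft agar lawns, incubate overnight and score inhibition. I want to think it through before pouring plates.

What could make a sensitive isolate look resistant? With living producers, I would worry that the protein never reached it. Syringacin M has no known dedicated lysis gene, and raising transcription with mitomycin C need not give suppression, probably because the protein remains in the cells. That kind of assay calls for growing the strains together, drying them and letting the survivors regrow.

My aliquots are purified protein, though. It is already outside any cell, and I control the dose with a pipette. A drying cycle would have nothing to release and would only kill part of my lawn. The ordinary spot test is right.

1. I will grow the isolates and both references overnight, then adjust them to the same optical density.
2. I will seed equal volumes into cooled, molten 0.5% agar and pour it over King's B. The overlay gets 1 mM CaCl₂, because calcium enhances activity.
3. I will thaw one aliquot on ice and prepare a twofold dilution series in its buffer.
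4. Once the overlays set, I will spot 5 µL of each dilution onto each lawn, along with a buffer-only spot, and let the drops absorb.
5. I will incubate at 28°C overnight, or until the lawns are even.
6. I will record the greatest dilution that still gives visible inhibition, then repeat with independent cultures.

The sensitive reference should be inhibited, while the resistant reference and buffer spots should be unaffected. If the sensitive reference fails, I will check the aliquot and the calcium before scoring anything else.

With those controls in order, I can rank the isolates by endpoint, with inhibition at greater dilution meaning greater sensitivity. An unaffected lawn means that isolate is insensitive at the doses tested under these conditions. I will go ahead with the plan I was given.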